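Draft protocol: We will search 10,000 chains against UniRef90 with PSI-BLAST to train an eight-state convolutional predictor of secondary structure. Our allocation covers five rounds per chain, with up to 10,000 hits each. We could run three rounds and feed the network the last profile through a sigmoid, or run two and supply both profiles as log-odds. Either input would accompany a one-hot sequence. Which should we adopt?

Comments: Search cost would usually dominate this discussion, but the allocation comfortably covers either option.

The important difference is whether a broad, late summary overwrites the narrower ones before it. Repeated expansion brings in cases that have less in common with the original, and discarding the early stages throws away the closest view of it.

Here, round 3 admits relatives that may be built differently at a given residue, probably diluting the query's signal. The sigmoid then squeezes strong scores together. The first option thus risks a less accurate predictor.

Prefer the second. Two early profiles stacked can outscore round 3 by approaching two points, and additional rounds can do worse. The benefit of raw scores is slighter and less secure. Since results conflict between labs, confirm the choice locally.

1. Run `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, with `-out_ascii_pssm`.
2. Inspect a few chains for both profiles, reusing the first after early convergence.
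3. Concatenate the 40 raw scores with the one-hot encoding.
4. On a subset, compare this with each of rounds 1 to 3 alone, and with sigmoid scaling, using several seeds and bootstrapping over validation chains.
5. Evaluate the chosen input once, on chains below 25% identity to all training and validation chains.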